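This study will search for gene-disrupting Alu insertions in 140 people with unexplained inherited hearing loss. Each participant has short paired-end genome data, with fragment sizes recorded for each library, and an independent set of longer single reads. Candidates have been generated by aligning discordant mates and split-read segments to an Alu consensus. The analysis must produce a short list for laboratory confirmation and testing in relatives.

We will exclude all candidates within 200 bp of a 7SLRNA annotation, and pair-only candidates within one fragment length (the library's 99th percentile) of a reference Alu. Uniquely anchored long split reads will exempt a call from the latter rule only, as they are independent of fragment size.

A small Alu-only buffer would miss both 7SL loci, which resemble Alu through ancestry, and distant false calls from fragments of atypical length. Both widths are provisional and will be checked by plotting call density against distance from these annotations.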